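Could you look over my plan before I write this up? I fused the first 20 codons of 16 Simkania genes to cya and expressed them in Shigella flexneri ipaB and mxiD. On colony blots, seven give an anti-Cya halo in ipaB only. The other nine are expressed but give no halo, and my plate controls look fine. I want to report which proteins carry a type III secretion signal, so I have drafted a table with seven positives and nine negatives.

Keep the seven, but test all nine others in liquid culture, because secreted fusions often give no halo. Split exponential cultures of both strains into pellet and supernatant, concentrate the supernatant about 25-fold, and immunoblot for Cya. For each construct, confirm that cAMP receptor protein stays in the pellet and IpaD reaches the ipaB supernatant. Correct for concentration and loading, then compare each supernatant band with its pellet, alongside known secreted and non-secreted fusions. Call a signal when a clear share leaves ipaB alone. A trace of a very abundant fusion does not count.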